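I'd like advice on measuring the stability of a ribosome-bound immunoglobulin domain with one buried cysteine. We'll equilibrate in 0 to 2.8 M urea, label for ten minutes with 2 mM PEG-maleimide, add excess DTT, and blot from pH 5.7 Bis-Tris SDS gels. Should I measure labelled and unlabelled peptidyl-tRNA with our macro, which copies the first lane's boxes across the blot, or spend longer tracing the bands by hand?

One might fear further labelling once SDS opens the domain, but your excess DTT will already have consumed the reagent.

The macro's attraction is that it treats every lane identically. However, identical boxes give comparable measurements only if the variable being tested leaves the bands in place. Denaturing a sample doesn't always undo its past, and then the box captures a different share of the band at each dose.

In your titration, peptidyl-tRNA can sink below its urea-free position at intermediate concentrations. Fixed boxes could miss part of either species, bending the curve and its fitted midpoint. The direction of that error depends on which band loses more. The shift is unexplained and documented for one protein, though yours probably shares it.

Trace by hand, after assigning the bands. Run the series once without PEG-maleimide to locate unlabelled peptidyl-tRNA at each concentration, with portions digested by RNase A after incubation alongside. These should form a flat row, because the shift requires the tRNA and doesn't report unfolding or cleavage. Then set both boxes lane by lane and calculate labelled/(labelled + unlabelled) within the linear range. Provided that the species stay resolved, take the transition from that fraction and disregard the dip.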